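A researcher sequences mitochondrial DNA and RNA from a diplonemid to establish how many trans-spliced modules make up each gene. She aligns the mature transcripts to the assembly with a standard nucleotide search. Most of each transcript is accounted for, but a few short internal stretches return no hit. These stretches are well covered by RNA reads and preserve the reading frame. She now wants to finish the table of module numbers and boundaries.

A table that gave each stretch its own mini-module could overcount the modules, shorten the real ones and omit their editing sites.

**1. How could an ordinary module leave sequence unmatched?**

A-to-I and C-to-U edits often crowd together near module ends, and a standard aligner stops when it reaches so many mismatches. Smaller search words may still miss the edited end. Good coverage and an intact frame are expected under either explanation.

**2. What should she do at each gap?**

Above all, she should test both neighbours. Working in transcript orientation, she takes somewhat more than the gap length of genomic sequence after the upstream match and before the downstream match. She recodes G as A and T as C in both flanks and cDNA, then continues each alignment without gaps. Either side, or both, may contribute.

With the original bases restored, every difference should be genomic A to cDNA G or genomic C to cDNA T. At equal base frequencies, L recoded bases match by chance with probability 0.5^L, so a few bases prove little. Leftover junctional T runs may be appended uridines, up to about 50.

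If an extension fits, she enlarges that module and leaves the count unchanged. She records edits and appended uridines separately and flags boundary bases with two possible sources.

**3. How does she settle the annotation?**

She remaps RNA with an editing-tolerant aligner, excludes genomic variants using DNA reads, and seeks precursors joining the stretch to both the module body and its unprocessed flank. Editing should generally improve the protein's similarity to homologues. Glyoxal treatment, RNase T1 cleavage and primer extension can confirm inosines.

If neither flank fits, she searches all contigs and raw DNA reads with equal tolerance, leaving the stretch unassigned until located. Real short modules remain possible, and evidence for false ones comes from one species, so every gap needs its own test.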